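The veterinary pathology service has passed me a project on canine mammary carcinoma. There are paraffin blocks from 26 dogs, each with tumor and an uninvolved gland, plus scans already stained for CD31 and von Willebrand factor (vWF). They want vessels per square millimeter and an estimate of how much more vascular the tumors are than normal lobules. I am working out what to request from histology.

The ratio only means something if I detect vessels equally well on both sides. In human breast, most normal lobular capillaries can carry CD36 without detectable CD31 or vWF, while carcinoma vessels mostly carry CD31 and lack CD36. If dogs are similar, both existing stains will shrink my denominator. CD36 alone would shortchange the tumors instead. Even the human findings vary between laboratories, so I must test this in dogs before relying on it.

1. I will request CD36 and CD31 in separate channels on one section per block, using antibodies validated for canine tissue. Vimentin will help me exclude CD31-positive plasma cells, and slides without primary antibody will set my thresholds.

2. I will titrate CD31 on lobular capillaries. A bright arteriole only tells me that the stain ran.

3. I will outline intralobular, interlobular, and tumor stroma and choose fields within each by anatomy. CD31 hotspots could steer me away from the capillary beds.

4. I need a pilot to establish what any CD36-only structures are. After removing adipocytes by morphology, I will look for red cells in single file, a laminin sheath, and continuity with CD31-positive vessels. I will also add a macrophage stain, since I cannot assume that CD36-positive macrophages are rare in dogs.

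5. If the structures prove vascular, I will count each profile with either marker once, treating CD36-positive pericytes as part of their vessel. This is the decision that matters most. Density is (CD36-only + CD31-only + double-positive vessels) / area, and I will give each class's share alongside it.

6. For each tissue, I will calculate m = CD36-only vessels / all vessels. The factor by which CD31 alone exaggerates the comparison is (1 − m in tumor) / (1 − m in normal). I will repeat this across plausible thresholds.

If m is near zero in both tissues, the existing CD31 scans will serve. Otherwise, the service gets the combined count.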